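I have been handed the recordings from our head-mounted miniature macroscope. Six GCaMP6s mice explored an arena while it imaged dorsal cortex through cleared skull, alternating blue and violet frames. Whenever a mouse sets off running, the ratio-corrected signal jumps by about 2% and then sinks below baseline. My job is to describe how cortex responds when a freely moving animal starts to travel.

The camera is smaller, but its light still crosses skull and blood. Less blood means a brighter image, and through intact bone even plain GFP can brighten quickly and then fade when running begins. Vessel constriction might explain the jump, though that is unproven. Our 405 nm frames cannot settle this, since violet light is absorbed differently and samples different depths.

So I need mice with GFP in the same cells, wearing the same scope over the same skull preparation. I will compute (F − F0)/F0 against pre-run fluorescence, apply our ratio correction to both groups, and align speed-matched departures by region. Whatever remains in GFP, early or late, estimates our artifact. I will subtract it, bootstrap mice and then departures, and believe only a clear excess. That difference is approximate because brightness and background vary.

Glass windows should remove most of any false jump, but would leave the sag. Until the controls exist, I will report a fluorescence change whose neural share is unknown.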